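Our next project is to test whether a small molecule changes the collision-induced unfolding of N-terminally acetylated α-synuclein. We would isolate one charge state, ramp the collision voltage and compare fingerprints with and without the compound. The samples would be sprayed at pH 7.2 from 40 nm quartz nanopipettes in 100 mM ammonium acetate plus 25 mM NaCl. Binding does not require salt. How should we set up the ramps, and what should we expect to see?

Change the sample to 20 mM ammonium acetate without NaCl before setting up any ramps. You need a compact precursor, and your proposed solution can leave almost none. An already extended ion may show little unfolding whether or not the compound acts.

For this disordered protein with oppositely charged ends, the NaCl shift towards extended ions reflects expansion in solution and is not set by sodium adducts. Charge screening is the probable explanation. Removing NaCl is only part of the fix, since ammonium acetate can also enlarge the cross section. Expect the mean to be about a tenth lower at 20 mM than at 100 mM, with some extended ions persisting.

At minimal activation, inspect precursor mobility and first try an intense, compact, low-charge ion. Match buffer, ionic strength, pH and any compound solvent between the two samples, then apply identical voltage steps.

Include one 100 mM sample and compare its compact fraction and absolute precursor intensity, counting adducts. Unless it supplies more compact precursor, record the fingerprints at 20 mM.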